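Can a pure standard tell you how a mixture will travel through an instrument? In chromatography, some of an acidic peptide can stay behind in the system. Protamine in the sample lessens the loss, possibly by pairing with the peptide, so pure standards can make samples read high. Losses to equipment can depend on a substance's companions.

Try this exercise.

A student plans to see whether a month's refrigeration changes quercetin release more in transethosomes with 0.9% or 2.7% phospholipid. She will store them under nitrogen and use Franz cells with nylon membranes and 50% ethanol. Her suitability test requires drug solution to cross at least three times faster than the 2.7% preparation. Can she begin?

To solve it, notice that unlike mixtures pass through one supposedly neutral solid. Its surfaces may hold back more from one than from another. The membrane corresponds to the chromatograph, the solution to the standard, and lipid to protamine, although the direction differs. More lipid can mean slower passage through nylon, probably through vesicle attachment. That delay could mask or distort a storage effect. Nor can she equalise the samples with an additive, as a chromatographer would, because lipid is her variable.

She should wait, since the membrane could generate the very gap that her test demands. Even membranes with matching solution rates can rank vesicles differently. She should first run both preparations and the solution on presoaked nylon and PTFE of equal pore size, about six times each. She should compare rates, lags and drug recovered from the membranes in ethanol, and exclude a material that is slower, later and more retentive.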